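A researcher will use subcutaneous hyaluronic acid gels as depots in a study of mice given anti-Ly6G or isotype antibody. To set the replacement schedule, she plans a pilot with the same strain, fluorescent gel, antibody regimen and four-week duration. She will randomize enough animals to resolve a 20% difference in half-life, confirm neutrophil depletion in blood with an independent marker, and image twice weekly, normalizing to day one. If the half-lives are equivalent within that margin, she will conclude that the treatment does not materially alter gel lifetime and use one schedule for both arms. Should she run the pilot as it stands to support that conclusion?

My first concern is that anti-Ly6G depletion often fades over four weeks, as the marrow releases new neutrophils and mice respond to the rat antibody. That would undermine a claim that neutrophils play no part in degrading the gel. Her claim, though, is about this treatment, and the pilot uses the same regimen, strain and duration as the study, so any rebound belongs in the result. The independent marker also keeps her from mistaking masked Ly6G for missing cells.

Next I wonder whether fluorescence will follow the gel. Neutrophil oxidants can bleach some dyes, and macrophages can retain labelled fragments. Bleaching should speed signal loss in the isotype arm, the same direction as any degradation by neutrophils, so it would tend to create a difference. Retained label could blur one, but it should matter mainly in the tail of the curve, and nothing here suggests it would dominate the signal from a bulk depot.

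Normalizing to day one drops the first hours, when neutrophils begin arriving. A gel meant to last for weeks is unlikely to lose much mass to them that quickly, and waiting lets swelling and free dye settle. Twice weekly imaging gives about eight points per mouse, enough for a half-life of one to a few weeks. If the gel lasted far longer, the estimates would be imprecise, but that would show up as a failure to establish equivalence, and replacement within the study would hardly matter.

Finally, she is randomizing, has sized the groups for her margin, and requires equivalence within it, so she is not relying on a merely nonsignificant difference.

Yes, she should run the pilot as it stands. I am fairly confident that equivalent half-lives would justify one replacement schedule for both arms.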